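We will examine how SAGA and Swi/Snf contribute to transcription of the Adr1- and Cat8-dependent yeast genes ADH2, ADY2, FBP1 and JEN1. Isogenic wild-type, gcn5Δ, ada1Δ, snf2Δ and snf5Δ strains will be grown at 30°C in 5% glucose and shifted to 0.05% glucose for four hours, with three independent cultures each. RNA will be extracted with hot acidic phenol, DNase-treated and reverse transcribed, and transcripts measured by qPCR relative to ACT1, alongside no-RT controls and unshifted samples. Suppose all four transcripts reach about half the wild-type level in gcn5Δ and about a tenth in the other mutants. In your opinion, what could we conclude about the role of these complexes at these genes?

Normalising to ACT1 works best in comparable, growing cells, where its abundance is steady. These cells are short of glucose and lack general coactivators, so ACT1 may fall. However, all strains undergo the same shift, and a further fall in the mutants would understate their defects. Creating a tenfold deficit would require ACT1 to rise about tenfold, which is implausible. The twofold gcn5Δ effect is more sensitive to reference drift, which ACT1 values per unit RNA would reveal.

The four-hour shift also assumes that strains respond at similar speeds. The ada1Δ and snf mutants grow poorly and could induce late. This may contribute, but 0.05% glucose is already derepressing, and four hours allows substantial induction without requiring growth, so slow growth alone is unlikely to explain a tenfold loss.

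Both SAGA and Swi/Snf are therefore needed for normal derepression of all four genes, with the agreement between snf2Δ and snf5Δ strengthening the Swi/Snf assignment. Since losing Ada1 disrupts SAGA, whereas losing Gcn5 removes its acetyltransferase, SAGA evidently contributes more than acetylation, plausibly through TBP recruitment. Showing that the complexes act directly, rather than through Adr1 or Cat8 abundance, would require promoter ChIP and measurement of those activators.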